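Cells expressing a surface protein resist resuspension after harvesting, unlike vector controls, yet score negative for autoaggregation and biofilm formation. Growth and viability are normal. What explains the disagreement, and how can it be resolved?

The likeliest explanation is weak or short-range adhesion that takes hold only when centrifugation presses cells together. Settling assays depend on occasional collisions, and biofilm assays require surface attachment that survives washing, so both can miss it.

1. First measure how quickly intact pellets disperse, since resuspending them can erase the difference. As starting settings, spin 5 mL each of expressing and control cells (OD600 0.5) in identical 15 mL tubes at 3,000 g for five minutes. Without decanting, roll at 33 rpm and read the liquid's OD600 at 0, 30, 45, 60, 90 and 120 minutes. Compare areas under the curves across three independent experiments. A smaller area supports this explanation, provided total ODs match after full resuspension, though packing or sticking to the tube could contribute. Check released material for clumps by microscopy.

2. Check whether the conditions differ. Salt, pH, divalent cations and expression level may vary between harvest and assay. Split one induced culture between spent medium, harvest buffer and assay buffer, and extend settling overnight at a higher density.

3. If the pellet is stringy or slimy, suspect released DNA or polysaccharide, since slight lysis escapes viability counts. Rapid loosening with DNase I plus magnesium implicates DNA, while mucoid colonies suggest capsule. Lower induction should help either.

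If these are inconclusive, compare a variant lacking the exposed domain at similar surface levels, which separates specific binding from a general envelope change. Until then, describe the phenotype as increased pellet cohesion.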